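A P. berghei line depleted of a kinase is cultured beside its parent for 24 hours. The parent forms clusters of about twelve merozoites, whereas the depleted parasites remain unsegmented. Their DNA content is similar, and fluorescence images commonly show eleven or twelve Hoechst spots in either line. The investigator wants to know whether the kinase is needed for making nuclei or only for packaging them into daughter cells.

Start with what produces a spot. Hoechst binds DNA, so a distinct focus appears whenever a chromosome set moves far enough from its neighbours. In Plasmodium, that movement happens within an intact envelope. The last nuclear division comes later, alongside segmentation.

If a cell has N nuclei averaging k resolvable foci each, its spot count is F = kN. After segmentation, k is one. If just the last division fails, k can approach two. Twelve spots could therefore represent twelve finished nuclei or six undivided ones, and sharper DNA images cannot distinguish them.

N consequently needs its own estimate. Count nuclear bodies on Giemsa smears and Hoechst foci in aliquots taken simultaneously. Bin both as 2–5, 6–10 and more than 10, then compare each with the parent. A top bin that stays populated by Hoechst but nearly empties by Giemsa suggests failed final division. Normal counts by both stains point to packaging.

Evidence for this reading is limited, and Giemsa may merge neighbouring nuclei, so verify it by imaging the envelope.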